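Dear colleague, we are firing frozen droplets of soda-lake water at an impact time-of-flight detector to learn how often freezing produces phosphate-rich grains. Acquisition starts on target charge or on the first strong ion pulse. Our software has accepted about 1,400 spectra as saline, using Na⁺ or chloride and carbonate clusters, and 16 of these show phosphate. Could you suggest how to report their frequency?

Check what triggered those 16 first. Recordings started by Na⁺ lack that line, so phosphate grains may fail your saline test while the others pass on their clusters. Find f, the impact-triggered share of saline spectra. If all 16 are impact-triggered, the chance probability is f^16. If that is small, divide by impact-triggered saline spectra only, and give an exact binomial interval. Keep 16/1,400 as a low estimate. This assumes that all subtypes trigger on impact equally readily. The loss is unproven, so crop complete spectra just after Na⁺ and see which still pass.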